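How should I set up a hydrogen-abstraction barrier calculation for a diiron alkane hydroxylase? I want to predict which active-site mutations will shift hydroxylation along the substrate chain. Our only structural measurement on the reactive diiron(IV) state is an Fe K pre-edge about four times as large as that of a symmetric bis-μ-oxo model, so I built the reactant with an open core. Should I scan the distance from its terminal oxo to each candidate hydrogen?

Establish that the terminal oxo exists first, because every barrier depends on it. Skewing a closed core's bridges increases 3d–4p mixing and can also give roughly fourfold intensity. The evidence for that size is slim, so model both cores in your protein, but do not choose by computed area. Obtain the EXAFS iron separation and a Mössbauer spectrum. Around 3.2 Å or longer, with similar irons, supports your reactant. Around 2.8–3.0 Å, with very different isomer shifts, favors a skewed closed core. Until then, run scans from both and treat the predictions as provisional.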